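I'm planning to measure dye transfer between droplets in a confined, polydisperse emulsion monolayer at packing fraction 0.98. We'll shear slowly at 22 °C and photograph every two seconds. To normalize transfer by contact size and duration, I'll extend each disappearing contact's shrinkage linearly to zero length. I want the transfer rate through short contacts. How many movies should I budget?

Your denominator includes a stretch of time that you will fill in without seeing it. Extrapolation assumes that local motion stays as gentle as the overall drive. Wherever a process ends in a jump, that assumption errs in the same direction each time, so replication cannot average it away.

In emulsions like yours, a flat contact can still be about one junction width long and then vanish within roughly 50 milliseconds. This needs no adhesion, and its mechanism is unknown. Your line would credit such contacts with time they never had, making transfer through short contacts look too slow.

Budget a pilot before choosing the number of movies. Record many neighbor exchanges at 20 frames per second and faster, and repeat at a second shear rate. Measure flat length and junction width, and locate the onset of rapid collapse, without assuming that shrinkage continues steadily until the junctions touch. Measure packing at the droplets' equator in every movie. Then end each extrapolation at the measured threshold, using one junction width provisionally, and set the replicate count from the movie-to-movie scatter in the corrected rates.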